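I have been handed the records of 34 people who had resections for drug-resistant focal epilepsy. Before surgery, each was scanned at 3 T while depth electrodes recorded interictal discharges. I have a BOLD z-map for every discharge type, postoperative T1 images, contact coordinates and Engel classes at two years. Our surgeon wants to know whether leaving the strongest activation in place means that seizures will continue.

Calling every spared maximum a predicted failure would be too pessimistic. Contacts attenuate signal within about 1.75 cm, which may fragment the important activation or demote it to a weaker cluster. Patients often do well when a weaker cluster is removed, so I need to ask whether any cluster was resected.

I will threshold positive responses at z > 3.1 and cluster P < 0.01. With z1 and z2 as the peaks of the two strongest clusters, medium confidence requires 0.0813·z1 + 0.6135·(z1 − z2) > 1, and high confidence requires 0.025·z1 + 0.080·(z1 − z2) > 0.302. I will keep maps reaching at least medium, probably about half, and classify them against the coregistered cavity.

- A fully concordant map has its maximum's peak voxel inside.
- A partially concordant map has that peak outside but within 2 cm, with its cluster overlapping the cavity.
- A partially discordant map has its maximum cluster entirely spared but another significant cluster resected.
- A fully discordant map has no significant cluster resected.

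Only the two extremes enter my Fisher's exact test of Engel I–II against III–IV. The partial categories, perhaps two fifths of retained maps, get their own rows and are reported as indeterminate. Pooling can turn a dependable warning into one that is wrong about a third of the time, so it is only a sensitivity analysis.

Next I will vary the threshold, see whether resected secondary clusters lie near contacts, and inspect all of each patient's confident maps for a second, unresected focus.

I can tell the surgeon that full discordance suggests poor outcome, while full concordance does not promise success. The evidence is thin and other labs' results are mixed, so I must check this against our own outcomes, remembering that maps from one patient are not independent.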